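When does "no different from the control" fail to mean "no effect"?

One case is sugar feeding in nematodes. L-glucose cannot be metabolised, so it is used to control for the osmotic effect of normal glucose. However, it can trigger a glucose response itself, possibly through shared chemical reactivity. Subtracting it then throws away part of the real response.

Another is a mouse line built for deleting the gene Atf4 on demand. The DNA inserted to permit deletion spoils the splicing of the gene's RNA. Animals kept as intact controls are therefore already missing the protein, and removing the gene changes nothing further.

In each case, the control secretly possesses the very property being tested.

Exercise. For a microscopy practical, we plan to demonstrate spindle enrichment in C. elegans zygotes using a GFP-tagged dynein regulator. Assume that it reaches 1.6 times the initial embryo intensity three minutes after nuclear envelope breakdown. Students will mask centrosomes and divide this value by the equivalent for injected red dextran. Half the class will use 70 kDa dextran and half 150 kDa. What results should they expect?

Solution. The denominator corresponds to the L-glucose diet and the undeleted mouse: anything it has in common with the test is cancelled. The answer is 1.6 only if the tracer stays at one. Analogy cannot tell you whether it does. You need the unexplained fact that dextran itself accumulates in this region after breakdown. Both groups should therefore get less than 1.6. A hypothetical tracer value of 1.5 would give about 1.07, and students would conclude that the regulator is hardly enriched.

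Because different dextran sizes accumulate on much the same schedule, select the tracer's chemistry first. Begin with polyethylene glycol (PEG), which does not accumulate, though it has had little testing. Inject gonads with nonreactive rhodamine-PEG, provisionally 20–40 kDa, at least three hours before imaging. Confirm that it is excluded from intact pronuclei and later plateaus near the cytoplasmic level. Dividing by it should then leave the value close to 1.6, and a large correction means that the tracer needs rechecking.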